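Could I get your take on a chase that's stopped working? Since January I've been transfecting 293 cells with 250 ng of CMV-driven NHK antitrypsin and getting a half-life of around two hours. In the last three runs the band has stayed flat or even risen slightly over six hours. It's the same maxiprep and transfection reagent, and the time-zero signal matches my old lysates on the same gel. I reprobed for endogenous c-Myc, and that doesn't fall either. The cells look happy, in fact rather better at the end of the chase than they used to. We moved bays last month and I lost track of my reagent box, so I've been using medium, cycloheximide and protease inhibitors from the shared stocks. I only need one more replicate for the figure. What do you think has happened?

The shared cycloheximide is almost certainly inactive or more dilute than you think. c-Myc normally has a half-life of about 30 minutes, so its persistence, the rising NHK and the healthier cells all suggest that translation is continuing.

Check the tube's concentration, since your usual volume may now be underdosing. Either way, make your own from fresh powder at 100 mg/mL in DMSO, freeze single-use aliquots, and use your original dose, typically 50 to 100 µg/mL.

Before the replicate, treat spare cells with fresh stock, shared stock or vehicle for two hours and blot for c-Myc, which should largely disappear with working drug. If that's ambiguous, a ten-minute puromycin pulse and anti-puromycin blot tests translation directly. Exclude the three flat runs as failed chases, and warn whoever else uses that tube.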